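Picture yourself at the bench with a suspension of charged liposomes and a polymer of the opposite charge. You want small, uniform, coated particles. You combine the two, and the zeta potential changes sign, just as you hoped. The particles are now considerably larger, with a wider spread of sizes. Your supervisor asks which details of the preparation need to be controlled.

Most of you would compare several drip rates, see no difference and cross rate off. But all of them may be slow enough to aggregate. The likely trouble is that early arrivals reverse their charge and grab those that follow. So give everyone a coat at once. Shoot a milliliter of liposomes into excess, briskly stirred polymer in four seconds or less, repeat it, and compare size and polydispersity with dripping. Only then judge rate. If you still see aggregates, move polymer concentration down as well as up. Skimping causes clumps, but generosity can backfire too.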